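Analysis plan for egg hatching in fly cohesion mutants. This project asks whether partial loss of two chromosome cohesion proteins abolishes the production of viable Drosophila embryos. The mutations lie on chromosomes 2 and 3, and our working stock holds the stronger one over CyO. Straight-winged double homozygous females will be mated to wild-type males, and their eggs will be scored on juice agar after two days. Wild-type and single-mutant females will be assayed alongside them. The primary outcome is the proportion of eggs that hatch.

We will obtain the double mutant by a second route before accepting any zero. A separate outcrossed stock will carry the chromosome 3 mutation over TM6B, with the chromosome 2 mutation homozygous and no CyO. If that stock fails, we will genotype offspring of unbalanced heterozygotes.

A larger egg sample cannot replace this step, because a parental balancer may influence descendants that lack it. In worms, mus-81; him-6 and slx-1; him-6 look wholly inviable by way of nT1, while the preferred hT2 route yields around one survivor in five or six. That effect is unexplained, rests on little direct comparison and may involve genetic background. Our second route checks whether anything similar occurs in these flies.

Hatch fractions will come from first-generation homozygous females and will never be pooled across routes. Each will be compared with the independence expectation, which is the product of the single-mutant fractions. We will also attempt balancer-free propagation, with genotyping, and test a second allele.

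Conflicting estimates will both be reported, with preference for the one those checks support. Any unconfirmed zero will be attributed only to its named stock, noting that the balancer may contribute.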